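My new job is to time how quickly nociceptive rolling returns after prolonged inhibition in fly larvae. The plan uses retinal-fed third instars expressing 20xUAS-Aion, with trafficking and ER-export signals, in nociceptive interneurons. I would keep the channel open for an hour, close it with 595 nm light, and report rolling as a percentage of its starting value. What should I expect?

Everything will be scaled to a starting value from animals already loaded with the silencer. If a tool does some harm just by being abundant, returning to the start only means returning to that harmed state.

This Aion design can depress larval behavior before any activation. Leak in darkness and protein overload are both plausible, though neither is established. I might therefore see rolling fall and climb back to 100%, yet never reach the level of a normal larva. I would understate the inhibition and report full recovery in a circuit that was impaired throughout.

So I should start with 5xUAS, which gives enough Aion to inhibit these neurons. The validated 20xUAS lines would be my choice for KCR1, but that tolerance doesn't carry over. Before timing anything, I will score unlit, retinal-fed larvae beside driver-only and effector-only animals. A shortfall means hunting for stray light, giving closing light and scoring again, then cutting expression if it remains. I will run the time course only in a line that starts level with those controls.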